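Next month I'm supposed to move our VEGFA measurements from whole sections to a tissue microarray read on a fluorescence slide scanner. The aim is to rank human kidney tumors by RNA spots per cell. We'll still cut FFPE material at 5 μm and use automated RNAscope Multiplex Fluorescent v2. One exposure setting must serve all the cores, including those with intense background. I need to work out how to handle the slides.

With an array, one badly placed step affects every tumor at once. I'd find it convenient to photobleach before loading the stainer, but tissue bleached ahead of hybridization stains more poorly. That's an informal observation, yet I see no reason why punching the tissue into cores or using a scanner would exempt me.

I'll schedule a stop after AMP3 instead, which gives countable spots with this material and assay. After a quick PBS rinse, the slides will lie in a clear dish on the white lightbox for 30 minutes, covered with PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. I'll wash them thoroughly in sterile deionized water and wash buffer before any HRP reagent or fluorophore goes on.

Being countable doesn't tell me what share of the signal remains. I'll spend a few adjacent array sections on POLR2A and dapB, bleached and unbleached, and scan and score them alike. Provided the background falls, dapB is clean and POLR2A holds after subtracting dapB, I'll run the VEGFA slides with the bleach between AMP3 and HRP.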